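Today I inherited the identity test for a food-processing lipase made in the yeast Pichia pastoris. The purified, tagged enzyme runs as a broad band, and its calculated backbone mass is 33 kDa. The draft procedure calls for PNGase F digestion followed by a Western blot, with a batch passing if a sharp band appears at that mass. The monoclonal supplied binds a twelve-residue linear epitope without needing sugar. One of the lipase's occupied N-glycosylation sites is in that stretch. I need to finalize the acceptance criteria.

These bands come from two events: the glycosidase modifies the lipase, and the antibody then binds the product. PNGase F removes the glycan but also changes its asparagine to aspartate. Since that happens inside my epitope, a good batch might give an empty lane. Knowing that the antibody works without sugar, or even that this residue is not a key contact, would not rule that out.

EndoH looks more promising. It leaves the asparagine bearing one sugar, and this yeast's high-mannose glycans should mostly be susceptible, though I must check our strain.

I'll run reference lipase untreated and with each enzyme, stain one gel, and probe duplicate blots with the monoclonal and the tag antibody. I need enzyme-only lanes too, especially as PNGase F runs near 35 kDa, close to my product. Stained lipase with a positive tag and no monoclonal band would mean lost recognition.

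The precedent is thin, and this antibody may cope. Still, I won't require a PNGase F band for acceptance until the reference material has shown one.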